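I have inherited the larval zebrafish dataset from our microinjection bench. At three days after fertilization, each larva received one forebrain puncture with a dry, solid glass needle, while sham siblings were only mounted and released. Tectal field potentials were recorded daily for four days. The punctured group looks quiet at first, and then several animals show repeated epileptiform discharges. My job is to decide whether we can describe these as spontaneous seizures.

Most people would start by comparing late discharges with those of age-matched shams, and that is right here. I would hesitate if the needle had delivered kainic acid, because most of it can linger in a larva's head for days, and I would need tissue levels from the recording days. A dry, solid needle leaves no convulsant to clear. I will score the traces blind and compare event rates and 1–60 Hz power. If recurrent discharges clearly exceed sham levels, I will call them spontaneous seizures following injury.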